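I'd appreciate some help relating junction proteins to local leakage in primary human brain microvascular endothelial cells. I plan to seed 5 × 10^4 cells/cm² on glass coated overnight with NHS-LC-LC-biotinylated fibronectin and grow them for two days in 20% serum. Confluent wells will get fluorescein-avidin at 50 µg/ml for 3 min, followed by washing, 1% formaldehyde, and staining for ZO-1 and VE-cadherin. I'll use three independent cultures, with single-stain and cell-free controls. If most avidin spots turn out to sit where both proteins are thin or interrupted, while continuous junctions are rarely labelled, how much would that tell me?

The fluorescein signal marks places where avidin, a protein of about 67 kDa, reached biotin beneath the cells. Binding is rapid and effectively irreversible, so a three-minute pulse leaves a local record of access. Because labelling and washing precede fixation, gaps opened later during staining should not acquire appreciable signal.

Biotinylation could alter fibronectin enough to change attachment or spreading. To undermine the result, it would have to produce a patchy or broadly abnormal monolayer. The reagent modifies lysines, whereas the principal RGD adhesion motif contains none, and ordinary labelling generally preserves adhesion. Two days in 20% serum also supply other adhesive proteins and allow cells to deposit their own matrix. A major effect is unlikely in confluent wells with mostly continuous junctions, and intact and interrupted junctions are being compared on the same coating.

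Avidin is cationic and could stick to cells or be endocytosed, while newly deposited matrix could hide some biotin. Uptake should be small in three minutes, however, and neither surface sticking nor masking readily explains signal concentrated where both junction proteins are depleted. Bleed-through would make protein-rich junctions brighter, which is the opposite pattern, and the single-stain controls check it. Cell-free wells show whether the coating binds evenly. If junction structure had no bearing on leakage, spots would fall on continuous and interrupted segments in proportion to their lengths.

The proposed result would therefore be good evidence that local ZO-1 and VE-cadherin discontinuities mark the main sites of paracellular protein leakage in these cultures. It is best expressed as the labelled fraction of interrupted versus continuous junction length in each culture, with junctions classified without viewing the avidin channel. It would not establish which protein's loss causes the leak, give a permeability coefficient, or show that continuous junctions exclude ions and small solutes, but it would answer the spatial question being asked.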